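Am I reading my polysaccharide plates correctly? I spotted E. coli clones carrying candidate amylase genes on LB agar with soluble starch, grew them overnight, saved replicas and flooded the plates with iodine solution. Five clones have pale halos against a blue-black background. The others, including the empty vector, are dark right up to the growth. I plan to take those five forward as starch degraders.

Yes, take those five. Scoring only clear halos can mislead on unstained levan agar, where the signal is scattered light and partial digestion can add cloudiness. Your plates contain starch and were stained with iodine, so their colour depends on chains long enough to form the dark complex. Amylase shortens those chains and the colour is lost, making a pale halo the proper positive.

Recover the five from your replicas, restreak them, and compare their activities with your normal liquid amylase assay, using the empty vector as background.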